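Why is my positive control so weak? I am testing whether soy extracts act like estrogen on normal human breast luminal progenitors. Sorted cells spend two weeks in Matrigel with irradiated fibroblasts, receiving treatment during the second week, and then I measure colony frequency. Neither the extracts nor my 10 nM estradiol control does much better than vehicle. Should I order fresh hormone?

Try removing the fibroblasts from your gels first. They boost progenitor frequency even in vehicle, so estradiol's approximate doubling barely shows. Progenitors can sustain themselves at 50,000 per 96-well gel. Keep feeders for the colony readout.

Experience differs across labs, and this is unproven for soy, so confirm survival and an estradiol gain before screening. Also run PGR, GREB1, H19 and ESR1 together after 24 hours of hormone, optionally repeating after seven days. Although PGR induction is usual, unchanged PGR and TFF1 are insufficient grounds for abandoning a batch.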